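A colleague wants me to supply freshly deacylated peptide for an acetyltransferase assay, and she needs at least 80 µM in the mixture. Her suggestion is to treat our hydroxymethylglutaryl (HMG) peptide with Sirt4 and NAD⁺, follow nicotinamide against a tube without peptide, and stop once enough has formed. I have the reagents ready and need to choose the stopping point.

Stopping at 80 µM nicotinamide would probably leave her just over 30 µM product. Although Sirt4 handles HMG peptide well, roughly three in five NAD⁺ cleavages are simply hydrolysis, unlike the one-for-one reaction with acetyl peptide. My reference tube won't cancel this, since the peptide causes it.

I'll aim instead for net nicotinamide = desired product / 0.4, or 200 µM. That fraction is only loosely established and could differ in my mixture, so I'll measure the deacylated peptide by HPLC against a standard before handing anything over.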